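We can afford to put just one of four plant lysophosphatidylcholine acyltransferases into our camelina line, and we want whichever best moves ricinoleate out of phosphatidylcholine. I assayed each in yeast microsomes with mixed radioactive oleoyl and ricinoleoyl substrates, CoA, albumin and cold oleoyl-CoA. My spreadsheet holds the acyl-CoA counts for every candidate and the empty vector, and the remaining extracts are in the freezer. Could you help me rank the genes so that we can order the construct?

In yeast microsome assays, nearly all the ricinoleate transferred to CoA ends up as free fatty acid. Host thioesterases attack ricinoleoyl-CoA some five times faster than oleoyl-CoA, albumin gives real protection only to oleoyl-CoA, and your cold pool does not prevent this. Your spreadsheet therefore ranks trace leftovers and could lead you to reject the best gene.

Hold the order and do the following.

1. Retrieve the chloroform phases, resolve them by thin-layer chromatography, and count free ricinoleic and oleic acids.
2. Confirm that your acyl-CoA samples included the precipitated albumin, where most of that product sits. Repeat the assay if they did not.
3. For each acyl group, add free acid and acyl-CoA dpm, subtract the empty-vector sum, and divide by specific radioactivity.
4. Reassay each candidate with dithionitrobenzoic acid in excess over thiols to scavenge CoA. Release should almost vanish, and any that persists may be phospholipase activity.
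5. Rank by the ratio of total ricinoleate to total oleate transfer, considering absolute activity too, although expression levels affect it.

This ranks the enzymes in yeast membranes, so your choice will still need confirming in seeds.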